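In liquid Congo red assays for bacterial exopolysaccharide, it is natural to keep plasmid-carrying strains under selection and read dye lost from the supernatant as binding. However, gentamicin precipitates Congo red in LB, an observation that rests on bench experience rather than a controlled comparison. Insoluble dye pellets with the cells, so supernatant absorbance cannot distinguish precipitation from binding. With gentamicin present, it is unsafe to read dye loss as exopolysaccharide.

Keep gentamicin for routine plasmid maintenance, but leave it out of the assay cultures and their controls. A workable protocol for Pseudomonas aeruginosa is to maintain plasmids with 50 µg/mL gentamicin, then grow the assay cultures in Lennox LB with 40 µg/mL Congo red, any required inducer and no gentamicin. Incubate at 37°C without shaking for 3 days. Homogenize by vortexing and pipetting, centrifuge at 14,000 g for 5 minutes, and read the supernatant OD490. Subtract the reading of an identically processed, dye-free wild-type culture. Then subtract this adjusted value from the OD490 of bacteria-free Congo red medium, and express the difference as a percentage of that medium's reading.

Plasmids can be lost without selection, so unchanged binding does not by itself show that a construct has no effect. Plating endpoint samples with and without gentamicin tells you how many cells kept the marker. If loss is substantial, first try a shorter assay or an integrated construct.

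Gentamicin is a polycation and Congo red is anionic, so a likely explanation for the precipitate is that they pair into an insoluble complex. Omitting the antibiotic works whether it acts alone or together with salts or pH.

If your system differs or precipitation persists, incubate cell-free dye medium with and without your working antibiotic concentration under assay conditions, then spin and compare pellets and OD490 with fresh medium. Dye loss only with antibiotic implicates the antibiotic, while loss in both tubes points to the medium.

The precipitation is known from liquid LB used to assay P. aeruginosa PAO1 and PAC3, and the gentamicin concentration needed to cause it is unknown. Other antibiotics, including other aminoglycosides, are untested, as are other media and Congo red agar, so treat their compatibility as open until checked.

By default, keep gentamicin in routine cultures and omit it from every liquid Congo red culture and assay control.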